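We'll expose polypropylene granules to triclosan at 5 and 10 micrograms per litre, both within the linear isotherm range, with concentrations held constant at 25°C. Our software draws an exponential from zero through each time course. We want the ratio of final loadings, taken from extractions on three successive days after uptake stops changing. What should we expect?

Your software imposes a starting point and a shape, and errors in such choices get passed to the fitted parameters. Granules may well take up triclosan especially fast while diffusion layers develop, in which case that curve would overstate the rate constant, possibly severalfold.

To mislead you, though, the error has to reach the number you report. Yours comes from direct measurements at equilibrium, and uses no fitted parameter. How quickly the first portion entered has no bearing on how much the plastic finally holds.

Expect a ratio of about two, since equilibrium loading is proportional to water concentration in the linear range. Average the three plateau extractions at each concentration, divide the higher mean by the lower, and report the ratio with its uncertainty. The plan can go ahead as written.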